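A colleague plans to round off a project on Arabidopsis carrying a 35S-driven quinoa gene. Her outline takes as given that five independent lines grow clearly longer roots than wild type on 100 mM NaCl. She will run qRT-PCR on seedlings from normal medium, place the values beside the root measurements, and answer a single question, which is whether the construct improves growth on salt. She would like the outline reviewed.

The outline needs no change. When lines fail to beat wild type, expression must also be measured under the stress, because salt can sharply reduce a 35S-driven transcript and make a negative result inconclusive. Here, five independent lines have a clear advantage, so there is no failure to account for. Whatever amount of transcript remains on salt, the construct helps, and that is all she is asking. She should run the qRT-PCR as planned, label it as coming from unstressed seedlings, and conclude that the construct improves root growth on salt.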